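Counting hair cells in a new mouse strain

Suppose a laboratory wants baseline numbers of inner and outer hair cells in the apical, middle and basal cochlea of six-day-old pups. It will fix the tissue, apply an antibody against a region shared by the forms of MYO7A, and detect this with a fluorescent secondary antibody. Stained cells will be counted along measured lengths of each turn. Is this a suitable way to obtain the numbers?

The method is suitable. Trouble with Myo7a arises when its promoter is used to drive a transgene: in six-day-old Myo7a::Actin-GFP mice, most outer hair cells go unlabelled, particularly at the base. Here the signal comes from an antibody bound to the cells' own protein, so no transgenic promoter is involved. Antibodies against a shared region of MYO7A mark both hair cell types in every turn. Stain as planned, count inner and outer cells, and divide each count by the length examined to report the baseline for each turn.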